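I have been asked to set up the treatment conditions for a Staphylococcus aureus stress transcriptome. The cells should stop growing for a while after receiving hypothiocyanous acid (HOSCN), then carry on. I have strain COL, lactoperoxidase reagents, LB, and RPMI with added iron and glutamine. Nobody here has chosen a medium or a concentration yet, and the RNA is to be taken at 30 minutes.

My instinct says RPMI, because it has few reduced thiols to soak up the oxidant. That instinct gives the wrong answer for COL. I should expect a recoverable pause of one to two hours from 135–250 µM in LB, but almost none from 250 µM in RPMI. With a dilute stock, I might never get high enough there. So I will use LB. The difference is unexplained and may not extend to other strains or oxidants, so my own curves get the last word.

I need fresh, enzyme-free HOSCN, quantified by 2-nitro-5-thiobenzoate bleaching: molarity equals ΔA412 × dilution / 28,300 for a 1 cm path. I will split three independent cultures at OD540 0.5, add 0, 95, 135, 175, or 250 µM in matched volumes, and watch for four hours. Probably 175 µM will hold them past harvest. Before sequencing, I want undiminished viable counts and strong *merA* induction.

If someone needs host-like conditions, I will first put one batch's top dose into both media.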